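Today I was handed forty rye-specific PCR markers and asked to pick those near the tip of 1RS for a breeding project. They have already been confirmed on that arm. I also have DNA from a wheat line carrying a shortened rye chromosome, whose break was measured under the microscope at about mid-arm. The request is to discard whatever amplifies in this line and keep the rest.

I can't discard anything yet. The microscope measured one chromosome, but my primers search the entire genome, so a surviving distal fragment would look proximal. Wheat 1AL6 keeps distal markers despite its breakpoint, and my line could too. I'll score everything, plus several scattered known distal markers, on several independent deletions ordered by breakpoint. Anything missing from a longer arm must be missing from every shorter one. If a line repeatedly violates that for several markers, I'll drop its boundary and bin with the others. Meanwhile, amplifying markers remain candidates.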